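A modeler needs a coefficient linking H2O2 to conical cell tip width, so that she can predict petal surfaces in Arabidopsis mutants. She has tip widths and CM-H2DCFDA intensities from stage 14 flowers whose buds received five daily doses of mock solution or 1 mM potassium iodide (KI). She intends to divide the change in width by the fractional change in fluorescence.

Let H and S be the H2O2 and superoxide signals, each background-subtracted and divided by its mock value. As a linear approximation, the width change is

ΔW = a(H − 1) + b(S − 1).

She wants a, but her calculation gives

ΔW/(H − 1) = a + b(S − 1)/(H − 1).

The extra term vanishes only if b = 0 or S = 1. However, b is unknown, and repeated KI pushes S above one in mature petals, apparently because H2O2 restrains superoxide.

She must therefore measure both. She should stain sibling petals for 30 minutes with 40 µM dihydroethidium for S or 10 µM CM-H2DCFDA for H, fixing the gains on KI and mock petals respectively, and compare central adaxial regions. A 5 mM n-propyl gallate group should give S below one. Results vary between laboratories, so the rise needs confirming in her plants.

If S exceeds one, she has one equation with two unknowns. The KI data alone then cannot supply an H2O2 coefficient for predicting mutants.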